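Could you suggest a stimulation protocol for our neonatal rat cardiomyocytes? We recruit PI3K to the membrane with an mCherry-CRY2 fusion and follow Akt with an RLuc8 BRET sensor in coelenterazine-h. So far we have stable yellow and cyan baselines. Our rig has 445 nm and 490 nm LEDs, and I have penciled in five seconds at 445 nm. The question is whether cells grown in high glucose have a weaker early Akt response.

The usual choice is the LED closest to CRY2's absorption peak, but seconds of light near 440 nm can also suppress RLuc8/coelenterazine-h emission. The disproportionate loss of cyan pushes yellow/cyan upward for as long as two minutes or so. Both glucose groups could then appear to respond even if one did not.

Use your 490 nm LED for just 100 ms, with a narrow filter to remove its shorter-wavelength tail. Pick fields in the red channel to keep CRY2 inactive. Try roughly 55 µW/cm², then adjust to the lowest dose that gives dependable membrane recruitment in both groups.

Next, prepare myocytes from each glucose condition with the sensor alone, add substrate, and apply the identical pulse. You need this check because the settings come from HeLa cells and may not transfer exactly. Look at both raw channels, but judge by whether this control's ratio stays flat, since real sensor activation also reduces cyan. Once it does, compare the early responses between your groups.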